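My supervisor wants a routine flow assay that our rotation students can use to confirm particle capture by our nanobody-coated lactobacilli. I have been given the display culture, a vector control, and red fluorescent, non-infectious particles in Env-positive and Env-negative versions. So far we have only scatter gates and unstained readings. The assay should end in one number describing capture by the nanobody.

I am tempted to define that number as Env-positive minus Env-negative, but it would run low. Env-negative particles can cling disproportionately to lactobacilli, probably through producer-cell glycoproteins meeting bacterial lectins. Protein blockers cannot be relied on to stop that.

My worksheet will therefore specify 50 mM methyl-α-D-mannopyranoside in PBS with 2% BSA. Students will test both p24-matched stocks on both cultures, with 3 × 10⁷ washed cells per tube. I will choose their dose beforehand from 2.5–20 µL of concentrate at constant volume. They will bind for 4–5 hours at 4°C, wash, fix with 4% formaldehyde, and log four percentages.

Their final number will be display minus vector control, using Env-positive particles. A separate tag stain will show how many cells carry the nanobody.

This has little validation across strains, so I will first try it with and without sugar myself. Env-negative binding should fall severalfold while capture holds. Otherwise I will adjust the concentration or competitor. I will mark the sugar as unsuitable for mannose-recognizing binders and total-adhesion measurements.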